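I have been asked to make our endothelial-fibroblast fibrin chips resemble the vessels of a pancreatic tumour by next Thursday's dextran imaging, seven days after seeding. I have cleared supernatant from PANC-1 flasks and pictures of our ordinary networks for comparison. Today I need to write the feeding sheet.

My instinct is fifty-fifty, but that much supernatant can deform vessels until flow is unreliable, even while tumour markers climb. I'll start with one part supernatant to two parts fresh medium from 48 hours, and let day-seven dextran passage decide the dose. Support for that limit is thin, so I'll try weaker mixtures too.

Added VEGF and FGF come out at 24 hours, controls included, since one-third works on that timetable. Some labs keep them and get open unconditioned networks, so I'll pilot both options, with and without supernatant.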